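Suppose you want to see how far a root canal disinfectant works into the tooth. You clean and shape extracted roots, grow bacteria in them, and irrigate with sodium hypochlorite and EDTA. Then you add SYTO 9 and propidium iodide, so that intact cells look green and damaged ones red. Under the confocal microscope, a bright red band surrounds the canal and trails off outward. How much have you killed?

You cannot tell yet, because you might get that band with no bacteria at all. Hypochlorite erodes dentin, especially alongside EDTA, and the eroded tissue probably traps dye. Divide red by total, and you may overstate your kill. So use saline instead when preparing specimens. When hypochlorite is the treatment, run uninfected roots through it too, image them identically, and make sure your scoring finds next to nothing dead there. Published support is slim, and this is how you test it. If you cannot tell red cells from red dentin, measure killing by culture.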